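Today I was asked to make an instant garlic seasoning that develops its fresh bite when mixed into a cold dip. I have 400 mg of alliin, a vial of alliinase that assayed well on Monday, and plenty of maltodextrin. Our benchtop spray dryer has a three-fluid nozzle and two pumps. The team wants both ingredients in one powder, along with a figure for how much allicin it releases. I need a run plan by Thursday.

I should pump alliin through the inner channel and alliinase through the outer. My instinct was to hide the protein from the hot air, but it loses very little activity when dried gently in maltodextrin. What I really need to prevent is allicin forming in flight. The core dries last, and little alliin molecules probably diffuse into it, so enzyme placed there would consume them early. That would waste upward of a fifth of my yield. The mechanism is inferred, and a swapped run will tell me whether the penalty applies on our machine.

I will use 3% maltodextrin and 2.5 mL/min for each feed, with a 120 °C inlet and an outlet no higher than 50 °C. Alliin will be 2% of carrier mass, with enzyme at a tenth of the alliin mass.

After an hour in water, the powder should match an equally loaded blend of separately dried ingredients, with a ceiling of 0.46 mg allicin per mg alliin. If it falls short, I will add fresh enzyme. Recovery means enzyme was limiting, while no recovery means alliin was already gone. I will store everything sealed and dry.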